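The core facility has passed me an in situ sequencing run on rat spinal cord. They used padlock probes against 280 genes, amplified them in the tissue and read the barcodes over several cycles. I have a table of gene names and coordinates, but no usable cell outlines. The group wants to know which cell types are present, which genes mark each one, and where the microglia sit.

I can sum reads into square bins and unmix them by independent component analysis (ICA). Width is the decision that matters. A cell-sized square catches too few reads for microglial markers to vary together, so components can collapse onto single genes. ICA separates overlapping sources, so mixed bins near 40 µm can still reveal scattered cells.

This chemistry has its own detection efficiency, which probably shifts the lower limit. I will therefore try 10, 20, 30, 40, 60 and 90 µm. Each time, I will drop bins under five reads, normalize all genes with sctransform and fit about 100 FastICA components. I will flip each so its most extreme weight is positive and keep those with kurtosis above 3.

A component's contributors are genes with loadings at least three standard deviations from its mean loading. I will plot the fractions of components with one contributor and with at most three, then pick a width safely above their sharp rise that still resolves the dorsal horn. Before clustering, I want to see several microglial markers sharing a component.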